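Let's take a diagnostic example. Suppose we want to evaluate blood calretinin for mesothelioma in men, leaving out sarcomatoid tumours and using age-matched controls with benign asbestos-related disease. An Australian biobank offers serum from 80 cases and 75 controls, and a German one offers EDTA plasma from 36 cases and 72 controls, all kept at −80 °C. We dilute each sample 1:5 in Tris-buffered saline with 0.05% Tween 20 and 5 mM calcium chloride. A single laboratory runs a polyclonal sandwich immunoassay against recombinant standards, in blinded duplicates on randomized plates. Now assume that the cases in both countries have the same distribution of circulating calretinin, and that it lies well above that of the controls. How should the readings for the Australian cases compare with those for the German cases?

The difference that catches my attention is serum versus EDTA plasma, because it coincides exactly with country. Calretinin binds calcium, and antibodies can prefer the loaded form, so chelation could lower the German readings.

Does the calcium run out? A normally filled tube gives roughly 5 mM EDTA in blood, perhaps 8 mM in the plasma. Diluting fivefold leaves about 1 to 1.6 mM. Four parts of diluent supply 4 mM calcium, and the sample adds a little more. With one-to-one chelation, I am left with roughly 2.5 to 3.5 mM free, against a little over 4 mM for serum. Calretinin binds calcium in the micromolar range and is itself present at only picomolar to low nanomolar levels, so it is saturated in both. Reloading is also fast compared with the incubation. I would need around three times the normal EDTA concentration to exhaust the calcium, which might happen in a badly underfilled tube but hardly across a collection.

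Could other handling differences matter? Calretinin is not a major platelet protein, so clotting should add little. Both banks are at −80 °C, dilution softens matrix differences, and the plates are shared. I can imagine a residual shift of roughly 10 to 20%, but that is small beside the stated separation from controls.

I therefore expect the Australian and German cases to read about the same, with similar medians and broadly overlapping distributions, both well above their controls. The German estimate will be noisier with only 36 cases, but pooling is reasonable.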